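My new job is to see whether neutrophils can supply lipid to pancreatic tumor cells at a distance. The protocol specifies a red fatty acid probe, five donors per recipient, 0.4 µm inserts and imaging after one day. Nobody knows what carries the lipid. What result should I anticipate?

I'm relying on an unknown thing crossing a barrier. When passage is limiting, even a plentiful agent seems feeble. A supposedly permeant reagent can barely affect a transporter's inward-facing cysteine until detergent lets it into the cell.

My barrier is the insert, which may exclude large vesicles or budded droplets. Recipients could therefore be dim or blank, tempting me to claim contact dependence wrongly.

Inserts can miss what conditioned medium shows, so I'll include both. I'll harvest medium from washed donors at 24 hours, spin out cells at 300 × g for five minutes, and add 500 µL per well, unfiltered, floating lipid included. If medium succeeds where inserts fail, I'll conclude that contact is dispensable and start looking for large carriers.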